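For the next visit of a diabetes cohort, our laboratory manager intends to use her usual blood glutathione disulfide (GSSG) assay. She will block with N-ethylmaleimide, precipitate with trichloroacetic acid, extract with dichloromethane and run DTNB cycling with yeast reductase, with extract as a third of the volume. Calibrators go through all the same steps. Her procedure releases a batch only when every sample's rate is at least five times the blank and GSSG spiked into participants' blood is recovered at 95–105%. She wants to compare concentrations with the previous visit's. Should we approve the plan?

We should approve it. Dichloromethane does merit a second look in this kind of assay, where it can be expected to cost about half the rate. That becomes a problem when extracted samples are read against unextracted standards, or when the weakened signal sinks toward the blank. In those circumstances, the remedy is three extractions with five volumes of octanol, along with matching standards.

Her procedure already covers both risks. The calibrators receive the same treatment as the samples, so a slower rate should affect both and cancel in the calculation. Calibration cannot give back signal, but her requirement for rates well above the blank ensures that enough remains. Recovery close to 100% in actual blood then confirms that the curve is suitable for the material she is measuring. Any batch she releases meets all three conditions for retaining a dichloromethane protocol.

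Octanol would probably give her steeper slopes, but she does not need them, and a change between visits would require a fresh validation. She should run the assay as planned and compare the concentrations as usual.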